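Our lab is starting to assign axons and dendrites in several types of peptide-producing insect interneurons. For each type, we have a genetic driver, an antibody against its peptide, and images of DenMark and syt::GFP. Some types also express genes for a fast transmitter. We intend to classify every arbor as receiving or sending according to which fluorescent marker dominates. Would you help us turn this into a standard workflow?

The combination of a peptide and a fast transmitter means that one cell may keep two separate vesicle pools. Because syt::GFP can favor the dense-core peptide pool, your rule could classify branches with clear-vesicle synapses as receiving only. Strong puncta on peptide-laden branches offer no protection against that error.

Make nsyb::GFP and peptide staining standard for every type. Trace single-cell clones so that overlapping neighbors cannot imitate a mixed branch, then apply these rules.

- DenMark with nsyb::GFP but no peptide suggests input plus synaptic output, even without syt::GFP.
- All markers together suggest a mixed branch that also releases peptide.
- Peptide-rich swellings without DenMark suggest peptide release, often outside synapses.
- DenMark alone suggests input only once both vesicle reporters have been tried. Before that, synaptic output stays undetermined.

Resolve disagreements with immunogold electron microscopy on serial sections, including the stretches between swellings. Look for grouped clear vesicles or a dense bar across from a postsynaptic thickening. These rules rest on a single cell class, and some peptidergic interneurons are well polarized, so assess each type separately.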